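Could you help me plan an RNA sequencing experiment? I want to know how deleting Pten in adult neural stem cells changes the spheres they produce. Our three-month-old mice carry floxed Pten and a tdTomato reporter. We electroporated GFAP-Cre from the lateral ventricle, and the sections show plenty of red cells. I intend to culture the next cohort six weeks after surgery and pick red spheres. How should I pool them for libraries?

The usual plan is to pool more mice until there is enough RNA, but you will probably have no red spheres to pool. Ventricular electroporation mainly marks ependymal-layer cells and misses sphere founders, despite the GFAP promoter or a two-month wait. Those cells yield occasional neurons in the brain and short-lived clumps of 5-10 cells in dishes, so sequencing them would profile the wrong population.

Cross in GFAP-CreERT2 and delete with tamoxifen, remembering that deeper astrocytes will recombine too. This advice rests on modest evidence, so confirm in about three mice that you get large, passageable red spheres before designing pools.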